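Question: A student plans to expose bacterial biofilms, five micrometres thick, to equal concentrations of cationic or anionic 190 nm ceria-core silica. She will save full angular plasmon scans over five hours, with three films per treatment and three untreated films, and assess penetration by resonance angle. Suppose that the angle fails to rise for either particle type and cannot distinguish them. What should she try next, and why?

Model answer: Her measure depends both on what enters the sample and on what happens to the sample itself. Where those influences oppose each other, a response shared by all treatments can swamp the difference between them.

Particles arriving at the base favour a higher angle, and loosening of the biofilm favours a lower one. Loosening probably dominates at first, since the angle can fall for approximately eight hours irrespective of penetration. She therefore has no grounds yet for rejecting either formulation, and making new particles might waste a successful batch.

She should first reanalyse the saved scans for reflectivity at the plasmon minimum, a better early indicator than either the angle or the faint, sometimes vanishing waveguide feature. Using curves that have not been individually rescaled, she should fit each dip, calculate changes from injection, and subtract the untreated response. On a plot of reflectivity change against angle change, penetrating particles should move upward even while the angle goes negative, whereas weakly interacting ones should stay near the horizontal. If one type shows a lasting rise beyond replicate variation, she should repeat it for 24–48 hours, look for the angle eventually passing baseline, and confirm particle depth by confocal imaging.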